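**Study guide: labels and normal form**

A hasty reader takes normal-looking actin images as proof that a reporter is harmless. In fly pupal fat cells, however, GMA-GFP changes migration speed despite such images, for unknown reasons. Tracking nuclei with and without it exposes the bias. Good pictures cannot certify that a labelled cell behaves naturally.

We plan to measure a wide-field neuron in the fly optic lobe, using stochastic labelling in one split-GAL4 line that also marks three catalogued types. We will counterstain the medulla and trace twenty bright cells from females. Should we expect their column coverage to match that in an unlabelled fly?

Again, the only cells measured are those carrying the tool, so any disturbance becomes part of the baseline.

| Fat cell | Optic lobe |
|---|---|
| Actin reporter | Split-GAL4 driver |
| Migration speed | Arbor coverage |
| Convincing images | Bright, repeated shapes |
| Nuclear tracking without the reporter | Tracing without that driver |

Coverage may match, but we cannot assume so. In the fan-shaped body, a split-GAL4 line can apparently truncate arbors, possibly through toxicity. That observation, rather than the analogy, suggests that any error here would be an undercount of columns. Its likelihood and size are unknown.

Twenty examples from one line therefore leave normal extent unsettled. Before modelling:

- Compare the three catalogued types with the same types in other lines. Shared shortening in this line alone points to the driver.
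- Find the target using different hemidrivers and the same reporter, or in electron microscopy from another genotype.
- Adopt the independently supported extent. Without one, call the coverage line-specific and possibly too low.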